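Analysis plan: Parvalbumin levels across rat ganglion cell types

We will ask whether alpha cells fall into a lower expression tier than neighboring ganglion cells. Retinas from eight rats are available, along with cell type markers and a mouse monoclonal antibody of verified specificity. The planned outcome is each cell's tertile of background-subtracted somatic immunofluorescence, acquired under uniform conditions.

We will verify tier assignments by co-staining with a guinea pig antibody, preferably recognizing another epitope. A specific antibody can still underlabel one cell type in every animal, distorting even tertiles. Using independently drawn masks, we will assign tiers with each reagent, cross-tabulate them, and estimate the alpha cell difference twice, with rats as replicates. We will infer lower expression only if both estimates are negative and their discrepancy is small relative to the effect. Failing that, we will report each reagent's labeling separately and leave abundance unresolved pending antibody-independent measurement.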